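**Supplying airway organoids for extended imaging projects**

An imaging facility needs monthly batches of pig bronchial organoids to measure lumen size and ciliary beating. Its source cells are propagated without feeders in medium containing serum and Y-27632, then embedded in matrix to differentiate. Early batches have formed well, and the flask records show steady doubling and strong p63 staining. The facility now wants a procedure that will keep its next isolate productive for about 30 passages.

The decisive choice is the oxygen level in the flasks, months before embedding. After prolonged expansion at ambient oxygen, cells almost always yield organoids that disintegrate, whichever oxygen level is used for differentiation. Growth, morphology, p63, E-cadherin and cytokeratin give no warning. Air seems appropriate for airway tissue, but expansion propagates basal cells, whose niche may contain less oxygen. The actual mechanism is unknown.

1. From isolation, keep cells in a humidified incubator at 37 °C with 2% O₂, 5% CO₂ and balance nitrogen.
2. Culture them on collagen I in 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed cell shapes are normal until passages 10 to 13.
3. Freeze stocks periodically, recording their oxygen history.
4. Embed cells and differentiate them at ambient oxygen with Y-27632 still present. This pairing favors large organoids.
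5. Qualify each donor at the passage intended for imaging. Follow pilot organoids for at least three weeks, with and without inhibitor, watching for breakup.
6. Seed companion inserts at 200,000 cells/cm². Allow two to four days for confluence, then feed differentiation medium from below only. Over the same period, track resistance as (sample ohms − blank ohms) × membrane area. Detachment and a return to baseline by day 14 indicate failure.
7. Stain separately for cilia and mucins, expecting less differentiation than in early batches.

Support for this procedure comes from a single laboratory, and late cultures vary. The passage at which ambient-grown cells begin to fail is unknown, and 2% is a starting point that has not been optimized. Anyone using tracheal, human or feeder-supported cells should expand them at both oxygen levels and compare how they differentiate.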